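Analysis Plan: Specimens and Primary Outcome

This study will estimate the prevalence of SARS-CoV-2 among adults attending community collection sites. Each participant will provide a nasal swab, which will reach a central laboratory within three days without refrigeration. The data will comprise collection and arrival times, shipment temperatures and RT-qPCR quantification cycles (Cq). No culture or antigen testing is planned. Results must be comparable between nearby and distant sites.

Swabs will enter tubes preloaded with 1 mL of 0.4 mg/mL proteinase K in nuclease-free water. Deferring the enzyme until receipt would leave nasal RNases active longest in specimens from distant sites and require staff to open infectious tubes. Because the protease remains active in water alone, sites may store tubes at room temperature for two weeks.

Specimens will be heated while still capped (37°C for 30 minutes, then 75°C for 30 minutes) before RNA purification. Infectious precautions will apply until inactivation is validated.

Existing support is sparse and does not cover hot shipments. We will therefore spike new and stored tubes with intact virus at moderate and near-limit levels, with and without pooled nasal fluid, since clean virus can conceal degradation. After zero, one and three days at the worst shipping temperature, these will be extracted alongside a commercial stabilizer reference. Loss will be estimated as 2^ΔCq, so 3.3 cycles represents about tenfold. Paired patient swabs will be assessed before reporting begins, and no sensitivity advantage will be assumed.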